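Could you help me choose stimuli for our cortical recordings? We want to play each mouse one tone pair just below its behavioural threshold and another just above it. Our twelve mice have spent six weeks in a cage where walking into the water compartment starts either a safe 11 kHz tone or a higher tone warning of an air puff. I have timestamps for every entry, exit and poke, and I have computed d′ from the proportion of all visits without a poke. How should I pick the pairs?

Recheck the thresholds first, or both pairs could be above threshold. Mice often dash through without seeking water, and counting that as withholding raises false alarms and depresses d′.

Make a histogram of safe-visit lengths. If very short, pokeless visits form a separate peak, place a cutoff at its end and discard everything shorter, for both tones, poke or no poke. Then recalculate where d′ reaches 1.

Since this can also discard real escapes from the warning tone, report both estimates. Choose one pair below the lower estimate and one above the higher.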